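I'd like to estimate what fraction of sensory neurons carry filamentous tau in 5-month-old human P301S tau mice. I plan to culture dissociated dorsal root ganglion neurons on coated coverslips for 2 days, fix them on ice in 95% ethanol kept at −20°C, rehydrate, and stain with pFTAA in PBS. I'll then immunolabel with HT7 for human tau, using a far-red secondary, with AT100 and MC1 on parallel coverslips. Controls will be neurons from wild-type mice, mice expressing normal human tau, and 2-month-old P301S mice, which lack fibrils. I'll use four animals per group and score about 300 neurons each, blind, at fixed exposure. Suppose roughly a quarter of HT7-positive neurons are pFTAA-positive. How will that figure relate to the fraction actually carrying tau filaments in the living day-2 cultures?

It should be a good estimate: about a quarter of the human-tau-positive neurons in the living day-2 cultures would carry filaments. To express that as a share of all sensory neurons, multiply by the HT7-positive fraction, since not every neuron expresses the transgene.

Tau filaments are stable, insoluble structures that survive cold ethanol, and permeabilization gives pFTAA ready access to them. Could ethanol itself turn soluble tau into something that binds the dye? It precipitates protein, but rapid precipitation in the cold is unlikely to build the ordered cross-β structure that pFTAA recognizes. Your 2-month-old P301S neurons and those expressing normal human tau also contain plenty of soluble tau and undergo the same fixation, so they would reveal any such signal.

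The far-red secondary keeps HT7 well separated from pFTAA emission, while AT100 and MC1 provide independent support for tau pathology. Scoring 300 HT7-positive neurons gives a counting standard error of roughly 2.5 percentage points per animal. Report the mean and spread across the four mice.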